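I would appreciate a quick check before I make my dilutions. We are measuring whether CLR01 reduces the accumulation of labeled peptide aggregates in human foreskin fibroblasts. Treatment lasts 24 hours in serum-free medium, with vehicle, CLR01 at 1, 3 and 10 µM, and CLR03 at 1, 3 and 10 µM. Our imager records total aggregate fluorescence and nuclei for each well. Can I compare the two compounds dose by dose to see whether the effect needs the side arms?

Go ahead with the fully matched series, and compare the compounds at each of your three concentrations. Such pairing becomes misleading when the control itself injures cells and pulls down the signal. For fibroblasts kept a day without serum, that concern begins above roughly 16.7 µM CLR03. Your series ends at 10 µM, which is below that level and well within what the cells tolerate of CLR01, so the design needs no change.

Keep the vehicle concentration identical across wells, distribute replicates around the plate, and include wells without labeled peptide for background. Subtract that background, express each well as a fraction of vehicle, and test CLR01 against CLR03 at equal doses. Repeat on separate days and treat each day as an independent replicate.

Information on CLR03 tolerance is limited, but the nuclear counts you already collect will let you confirm that cell numbers hold steady. If fluorescence declines with CLR01 while CLR03 stays near vehicle, you can draw the usual conclusion that the effect depends on the side arms.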